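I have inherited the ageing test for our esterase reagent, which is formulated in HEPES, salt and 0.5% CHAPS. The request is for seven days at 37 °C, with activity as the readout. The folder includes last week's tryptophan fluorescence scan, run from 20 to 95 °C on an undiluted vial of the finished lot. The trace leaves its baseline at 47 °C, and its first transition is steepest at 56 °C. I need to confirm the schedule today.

I want the enzyme to age while folded, so I need to know how close 37 °C is to its melting temperature, Tm.

That judgement goes wrong when someone borrows a detergent-free Tm for a sample containing detergent. Wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, for instance, seems to lose about 12 °C in 0.75% CHAPS, melting near 37 °C and needing a hold around 25 °C. The cause is not settled, and other proteins shift either way, so each formulation needs its own check.

Mine has had that check. The scan used the finished lot undiluted, so whatever CHAPS does is already included in the 56 °C. I have nothing to subtract.

First, I compare the requested temperature with the curve. It lies 19 °C below Tm, comfortably beyond the usual 10–12 °C margin, and 10 °C below the onset.

Next, I estimate the unfolded fraction as 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]). Using T = 310.15 K, Tm = 329.15 K, R = 8.314 J/mol/K and an illustrative ΔH of 300,000 J/mol, I get about 0.1%. That assumes two-state behaviour, but it agrees with the flat baseline.

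Then I will dispense sealed aliquots without changing the buffer, put the references at −70 °C and place the rest at 37 °C. On days 0, 1, 3 and 7, I will assay an aged aliquot beside a freshly thawed reference.

Last, I will plot relative activity against time, revisiting the temperature if there is a sharp early loss. I will attach the scan as my evidence of folding, since activity can return on cooling and a clear solution says little about structure.

I am confirming the schedule at 37 °C as requested.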